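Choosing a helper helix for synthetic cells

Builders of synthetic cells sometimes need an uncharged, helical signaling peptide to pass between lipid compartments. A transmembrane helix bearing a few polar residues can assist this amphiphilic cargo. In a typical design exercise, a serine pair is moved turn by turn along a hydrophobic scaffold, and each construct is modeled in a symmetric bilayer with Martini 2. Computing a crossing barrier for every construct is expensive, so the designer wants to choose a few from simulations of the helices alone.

The most informative quantity in such a series is the loss of lipid tails from the bilayer center. Polar residues at intermediate depth are close enough to the surface to draw water in. Those near the midplane admit little, but they reduce tail density in the core, which itself eases crossing. Hydration therefore peaks partway in, while the barrier generally continues to fall. Ranking by water or by membrane thinning can discard the best construct.

The procedure has five steps.

1. Simulate every construct and a fully hydrophobic reference in identical bilayers for at least one microsecond, with replicas. Discard any construct that stops spanning the membrane.
2. Obtain T, the average number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the bilayer center vertically.
3. Obtain W, the average number of water beads within 2.5 nm laterally and 2.0 nm of the center vertically. Examine the leaflets separately for off-center residues.
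4. Plot dry disruption, T(reference) − T(design), and wet disruption, W(design) − W(reference), against residue depth. Include replica errors, since counts may differ by just a few percent.
5. Rank by dry disruption, and let wet disruption separate similar constructs. Where differences are unresolved, choose the deeper placement. Dryness is never grounds for rejecting a central design.

The outcome is a provisional shortlist. Support comes from a narrow range of coarse-grained conditions, and findings differ among laboratories, so verify the order by free-energy calculations that include the wettest construct. For a single cargo, the free energy of its transmembrane state relative to its adsorbed state is a cheaper check.

Neither count detects direct attraction between helix and cargo, which matters if aromatic content or polar patch compactness changes. Other membranes or models need their cutoffs rechecked, and the ranking may not carry over to charged, nonhelical, or pore-forming peptides.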